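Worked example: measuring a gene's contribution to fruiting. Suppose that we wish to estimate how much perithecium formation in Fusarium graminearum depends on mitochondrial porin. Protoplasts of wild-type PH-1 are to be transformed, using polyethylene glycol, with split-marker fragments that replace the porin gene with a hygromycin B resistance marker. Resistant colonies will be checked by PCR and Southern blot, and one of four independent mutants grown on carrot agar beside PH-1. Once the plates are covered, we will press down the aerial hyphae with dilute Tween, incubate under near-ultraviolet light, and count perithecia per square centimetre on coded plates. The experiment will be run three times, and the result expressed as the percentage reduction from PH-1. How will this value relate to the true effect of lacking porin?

I am counting dark fruiting bodies, so I ask what besides porin loss could change their number. If porin were irrelevant, I would expect the mutant to fruit like PH-1, unless transformation had damaged something else. That is possible with a single isolate, and PCR and Southern blotting cannot see point mutations. However, they do check for correct replacement and extra marker copies. A remaining lesion would have to impair fruiting substantially and occur in the particular isolate chosen. I consider that unlikely, especially beside the expected cost of losing a major route for mitochondrial metabolite exchange.

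Could slow growth imitate poor fruiting? It could if I induced a half-grown colony, but the plates are covered first and counts are per unit area. Thinner mycelium or poorer energy supply would be part of porin's real effect. Delayed development would also lower the count, so I would state the scoring day, measured from induction.

I expect the percentage reduction to approximate the true effect of lacking porin under these conditions, without substantial bias in either direction. It measures the total effect, including any acting through general vigour. Complementation or a second mutant would strengthen the attribution, but would probably leave the estimate unchanged.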